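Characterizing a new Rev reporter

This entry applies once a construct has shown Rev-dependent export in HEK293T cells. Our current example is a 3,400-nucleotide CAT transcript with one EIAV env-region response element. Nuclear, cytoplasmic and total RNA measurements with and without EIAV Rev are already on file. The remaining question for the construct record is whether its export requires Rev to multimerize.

1. Leave unmodified L95D in the freezer. It mislocalizes, so even transcripts tolerant of weak multimerization fail with it.
2. Transfect L95D with an SV40 nuclear localization signal inserted just before the stop codon, which partly restores nuclear entry without repairing self-association. Alternatively, use E109K, which localizes properly but may miss dependence because it is milder.
3. Include wild type, no Rev and a short Rev-dependent transcript, because only a deficit clearly beyond the short control's supports dependence.
4. Record the verdict for this RNA only, with its length including retained introns, because longer transcripts are generally more dependent.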